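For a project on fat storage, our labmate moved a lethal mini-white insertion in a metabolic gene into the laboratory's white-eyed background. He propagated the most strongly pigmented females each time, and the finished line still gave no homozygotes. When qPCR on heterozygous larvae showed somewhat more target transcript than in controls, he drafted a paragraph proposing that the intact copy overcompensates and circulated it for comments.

Such data can arise when a stock carries two lethal insertions and selection for dark eyes retains only the unintended one. That line can have elevated target mRNA, for reasons still unknown, whereas a genuine heterozygote may show a small decrease. Before proposing compensation, he should amplify across the junction between element and gene, running the starting stock alongside. If only that stock amplifies, he should repeat the backcross, isolate every shade including the faintest, and genotype each before committing. His finished line should give one pigmented shade and retain the junction.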